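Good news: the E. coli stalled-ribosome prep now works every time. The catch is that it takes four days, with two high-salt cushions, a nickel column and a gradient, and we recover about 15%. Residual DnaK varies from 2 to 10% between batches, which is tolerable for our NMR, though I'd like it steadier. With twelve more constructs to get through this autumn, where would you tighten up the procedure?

I'd try dropping the second cushion, since pelleting and resuspension cost both time and material. Keep the first cushion, nickel column and gradient, and concentrate between steps in a 100 kDa centrifugal filter. That could save most of a day.

Test this on half of one familiar prep, blotting equal proportions of each fraction for the nascent chain. A260 also counts empty ribosomes, so if your 15% is based on that, the real recovery may be considerably better.

Beyond that, I'd make three small changes:

- For steadier DnaK, add two ten-minute washes on the nickel resin with 1 to 5 mM fresh Mg-ATP in potassium-containing buffer. Fix the harvest density and induction time too, because stress raises DnaK levels.
- If tagged ribosomes appear in the flow-through, bind in batch for one to two hours at 4 °C with no more than 5 to 10 mM imidazole.
- Grow and freeze cell pellets ahead, check stalling on a small scale, then purify constructs in pairs with the gradients running overnight.

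Adopt the shorter version if occupancy, DnaK and stability in the magnet match your current prep. If the chain releases or degrades sooner, restore the cushion and rely on pairing, which gets twelve done in about six weeks. Expect some DnaK differences between constructs regardless, as each exposes different binding sites.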